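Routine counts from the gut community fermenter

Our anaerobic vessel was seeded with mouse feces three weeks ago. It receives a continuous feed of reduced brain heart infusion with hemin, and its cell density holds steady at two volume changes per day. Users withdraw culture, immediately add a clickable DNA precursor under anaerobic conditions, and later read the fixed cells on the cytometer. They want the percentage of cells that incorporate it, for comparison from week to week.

A hasty count would include background fluorescence as incorporation and overstate the percentage. The medium needs no correction. Labeling fails when fecal cells are held only in buffer-diluted fecal supernatant, which probably cannot support replication. These cells are already growing in broth, as their steady density despite washout shows, so follow the ordinary procedure.

1. Keep the aliquot in its own culture fluid, anaerobic and at 37°C, because this stays close to the conditions being monitored.
2. Add 20 µM EdU for three hours, keeping the timing constant so that weeks can be compared. Incubate a second aliquot without EdU to measure background.
3. Fix both in 40% ethanol, click with 5 µM far-red azide and wash. The control needs the dye too, since dye can stick nonspecifically.
4. Counterstain with SYBR Green to distinguish cells from debris.
5. Divide positives by DNA-stained cells and subtract the control's fraction to obtain net labeling.
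6. Report this as the labeled percentage, because some species replicate without incorporating detectable EdU.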